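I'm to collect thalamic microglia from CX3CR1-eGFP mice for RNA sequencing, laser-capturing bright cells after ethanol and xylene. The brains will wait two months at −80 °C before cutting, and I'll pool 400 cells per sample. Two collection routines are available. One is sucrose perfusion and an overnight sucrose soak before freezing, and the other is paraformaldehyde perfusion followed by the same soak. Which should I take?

Most people would ask about RNA decaying during the wait, but two months at −80 °C is well inside the six allowed for such brains.

What interests me more is that one route adds a step purely on the belief that a label will otherwise vanish. Beliefs like that tend to be too gloomy, as a detector needs only a surviving portion. Short DNA ought to fall off mildly fixed p53 protein in a detergent gel, yet enough travels with it to be seen, and nobody knows what holds it.

If I assumed that solvents must erase unfixed eGFP, I would choose paraformaldehyde and get less RNA, in worse condition, from an already tiny sample.

In fact, bright soluble eGFP cells remain identifiable without aldehyde after sucrose preservation, though they are usually faint after plain freezing. I'll take the first routine, with 20 ml of PBS, 20 ml of 20% sucrose, a refrigerated night in 30% sucrose, and isopentane at −40 °C. My first slide will be a pilot, on which I'll look for cells after complete drying and for an RNA integrity number above 8 in the remaining tissue.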